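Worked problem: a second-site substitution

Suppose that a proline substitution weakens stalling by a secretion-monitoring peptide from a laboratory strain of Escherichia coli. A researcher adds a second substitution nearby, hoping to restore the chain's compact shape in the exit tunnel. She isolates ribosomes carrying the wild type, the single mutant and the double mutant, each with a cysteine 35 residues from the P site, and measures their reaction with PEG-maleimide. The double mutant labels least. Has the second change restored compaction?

These data cannot decide. Labelling depends both on whether a cysteine has left the tunnel and on how well that construct labels once outside. This outer plateau can differ about twofold, and either compact or extended chains can have a low one. Shielding by structure outside the tunnel might explain this, but the idea is untested. At 35, all three chains may already be on their plateaus.

The researcher should move the cysteine through positions 20, 25, 30, 35, 40 and 45 in each background, going further if either end has not levelled off. After identical labelling, she calculates the background-corrected fraction shifted/(shifted + unshifted) and divides it by the plateau of the same construct. The interval where this ratio passes one half marks the edge of protection.

Compaction is restored if the proline moves that edge inward and the second change returns it to the wild-type interval. Compact and extended references calibrate the comparison, and increased labelling after RNase release confirms protection by the ribosome. Stalling needs its own assay, because recovered compaction need not bring full arrest.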